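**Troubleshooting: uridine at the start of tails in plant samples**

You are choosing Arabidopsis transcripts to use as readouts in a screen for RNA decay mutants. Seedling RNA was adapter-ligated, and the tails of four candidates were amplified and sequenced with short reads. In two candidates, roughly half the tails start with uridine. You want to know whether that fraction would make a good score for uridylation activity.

**Risk:** Adopting this score now could mean ranking mutants by a property of the library preparation. Ligation-PCR amplicons can show abundant first-position U that other methods barely detect. Evidence is slim and may not carry over to plants, so test your own material.

**Initial checks:** Compare the UTR boundary with the genome, since templated bases may have escaped trimming. Check whether the RT primer ends in thymidines, which disfavors U-ended tails. Passing both checks still leaves preparation bias possible.

**Deciding test:** Make ribodepleted RNA-seq libraries from matching seedlings, without adapter-anchored, gene-specific PCR. Obtain a few dozen reads crossing into each candidate's tail, which can distinguish half from a few percent. For every early position, calculate U-containing reads over all tail reads covering it. Set the counts beside the amplicon counts and compare whether, how often and where non-A bases appear. Sanger clones cannot substitute, because they share the ligation and PCR.

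**Action:** Pursue candidates whose frequency and position agree. Record the others as possibly technical amplicon signals, and attribute no enzyme activity to them.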